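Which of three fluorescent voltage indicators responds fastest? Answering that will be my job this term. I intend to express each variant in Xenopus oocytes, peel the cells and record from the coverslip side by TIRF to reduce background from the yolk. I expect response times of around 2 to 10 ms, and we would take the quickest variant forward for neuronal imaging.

I need the membrane to change voltage well before the indicators respond. On bare glass a peeled oocyte's underside clamps slowly, so all three could look equally poor because I would mostly be timing the membrane.

Polyethylenimine makes that surface follow much faster without losing TIRF. I'll treat clean coverslips for 30 minutes with about 8.6 mg/mL in saline, using material of molecular weight around 750,000, then wash extensively and leave them submerged until the oocytes go on.

That supports steps of roughly 0.6 to 3 seconds, but ranking a 2 ms indicator demands submillisecond charging, which I can't assume. My first recordings will therefore be underside step responses with di-8-ANEPPS, on treated and untreated glass, sampled fast enough to resolve the rise. Charging has to be several times quicker than my best variant.

Unless the dye shows that margin, I'll use long TIRF steps on coated glass only to compare signal sizes, and choose the fastest indicator from fluorescence recorded under cut-open oocyte clamp.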